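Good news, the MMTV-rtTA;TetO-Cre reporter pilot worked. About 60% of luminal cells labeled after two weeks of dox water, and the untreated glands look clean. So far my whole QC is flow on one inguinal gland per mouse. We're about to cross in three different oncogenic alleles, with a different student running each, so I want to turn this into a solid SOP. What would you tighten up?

The main thing I'd tighten is leak testing in each new cross. Rare recombination that looks clean by flow can still seed tumors once an oncogene is present, and the reporter won't necessarily predict recombination at another locus.

1. Include full-genotype mice without dox, aged to the endpoint, and dox-treated littermates lacking Cre for each allele.
2. Confirm recombination of each allele by PCR on sorted luminal cells, with and without dox.
3. Fix the starting age, parity and pilot dox regimen. Protect bottles from light, change them every two to three days, and record weights and intake.
4. Keep flow on one inguinal gland, whole-mount the other, and section a thoracic gland for reporter, K8 and K5. This catches patchiness, basal labeling and early lesions.
5. Check salivary gland, skin and spleen once per cross, with and without dox, since MMTV can be active there. Add tissues where each allele could do harm, plus keratin-stained thymus sections. TetO-Cre can leak in thymic epithelium without dox, though yours may not. If it does, watch breathing and weigh thymi, especially with alleles that disable the RB family, which can cause fatal thymic overgrowth.
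6. Share one digestion protocol, antibody panel and gating template, and record estrous stage at harvest.
7. Keep the strain background and transgene zygosity consistent, and genotype for germline recombination.

Set an acceptance range from your pilot's spread, and check two or three reporter-only littermates per cohort, since oncogene-driven expansion distorts the labeled fraction. Before the students split up, have all three process portions of the same minced tissue so you know how much variation comes from their hands.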